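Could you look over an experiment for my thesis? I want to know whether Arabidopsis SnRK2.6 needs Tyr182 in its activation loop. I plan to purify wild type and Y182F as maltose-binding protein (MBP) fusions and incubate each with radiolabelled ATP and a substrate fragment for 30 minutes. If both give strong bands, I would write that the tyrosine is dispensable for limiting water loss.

Expect those bands, but do not draw that conclusion. Y182F can be active as an MBP fusion and nearly dead as a glutathione S-transferase (GST) fusion, while wild type works as both. It also fails to rescue the rapid water loss of plants lacking the kinase. The tag itself may not cause the discrepancy, since vectors, preparations and runs differ too.

Make sequence-verified wild type, Y182F and a kinase-dead control with each tag. Run a short time course at equal molar amounts on one gel, then repeat with fresh preparations. Within the linear range, calculate for each tag:

Relative activity = (mutant rate − kinase-dead rate) / (wild-type rate − kinase-dead rate).

Keep autophosphorylation and substrate phosphorylation separate. Report the ratio with the tags named if they agree within preparation variation. Call a reproducible difference construct-dependent, and try reassaying with the tags cleaved, although folding differences can persist.

A claim of dispensability would need rescue of null plants from the native promoter, beside wild type at comparable protein levels. In your thesis, treat Y182F as impaired.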